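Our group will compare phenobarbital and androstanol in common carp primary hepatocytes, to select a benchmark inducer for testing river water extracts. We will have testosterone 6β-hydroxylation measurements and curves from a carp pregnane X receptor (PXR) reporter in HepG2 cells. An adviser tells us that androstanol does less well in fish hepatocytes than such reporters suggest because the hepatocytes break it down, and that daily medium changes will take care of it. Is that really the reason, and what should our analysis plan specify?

**Rationale.** The adviser's explanation is possible but unproven. In zebrafish, phenobarbital has the lower maximum in a HepG2 reporter and about twice androstanol's maximum in hepatocytes. Faster steroid breakdown might account for this, but the reporter might instead misrepresent native PXR, or phenobarbital might act through an additional pathway. Medium changes would not help in those cases. We will test whether carp show any reversal, using an outcome that is valid whatever the cause.

**Data collection.** Hepatocytes will be exposed for 48 hours under our standard carp culture conditions, with vehicle and viability controls. The androstanol series will initially center near 20 μM and end near 200 μM. Phenobarbital will reach about 3 mM before it can be scored as inactive. Half the wells at each concentration will receive fresh dosing medium after the first day.

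**Primary analysis.** We will express hydroxylation relative to the matching vehicle and estimate each compound's maximum from viable cultures, separately for refreshed and unrefreshed wells. These maxima will determine the ranking. Reporter curves will help with dose spacing, and their heights will be recorded for comparison.

**Decision rules.**

1. If unrefreshed hepatocytes reverse the reporter's order and fresh medium closes the gap, replenishment will become part of the protocol.
2. If the reversal remains under both schedules, the hepatocyte order will stand. We will measure the parent compound over the exposure before making any claim about breakdown.
3. If there is no reversal, the reporter's order will be accepted provisionally for these two compounds.
4. If cell yield does not allow two schedules, we will run both full curves on a single schedule and compare their maxima.

**Selection.** The benchmark will be the compound with the greater maximal hydroxylation in carp hepatocytes under the schedule adopted for the river extracts.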